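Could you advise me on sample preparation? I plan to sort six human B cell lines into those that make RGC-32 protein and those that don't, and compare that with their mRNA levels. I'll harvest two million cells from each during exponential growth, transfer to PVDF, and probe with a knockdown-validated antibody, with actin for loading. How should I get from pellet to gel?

Antibody specificity would be most people's concern, but the knockdown validation covers that. I'd think harder about your intention to treat an empty lane as a finding. An assay sees only what the preparation releases, so partial recovery can push something scarce below detection while a plentiful reference looks perfect. Your weak expressers could land in the "don't" group, with even actin bands appearing to vouch for them.

For RGC-32 in B cell lines, even direct lysis in 4% SDS underreports the protein. Adding 300 mM NaCl can uncover bands in apparently negative lines, and strengthens those in positive ones.

Make SDS sample buffer at 4% with and without the salt, replacing 0.6 mL of water with 5 M NaCl per 10 mL. Wash each culture twice in cold PBS, including a known expresser, and split it equally. Lyse one pellet in each buffer at 50 µL per million cells, sonicate and heat identically, and run them together. If salt reproducibly improves the band, prepare all six lines with it before sorting them.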